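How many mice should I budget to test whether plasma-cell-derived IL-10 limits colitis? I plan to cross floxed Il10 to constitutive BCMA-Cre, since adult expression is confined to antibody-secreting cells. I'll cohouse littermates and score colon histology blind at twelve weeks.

Your calculation assumes that a marker stays exclusive at stages outside its validation, where other cells may share it. Similarly, bile acid pathway genes overcall that pathway in short bowel patients, probably because other bacteria supply lookalikes.

Your extra source is the embryo, whose deletions are inherited. You could credit plasma cells with protection supplied by T cells or macrophages, and more mice would only strengthen the mistake.

BCMA-Cre labels the entire animal, probably through transcription at the 4- to 8-cell stages, so treat Il10 as potentially deleted everywhere. Even a clean adult direct reporter misses this. Screen any replacement driver stage by stage, from oocyte through early post-implantation, and consider adult-induced CreERT2. Budget first for one reporter litter, checking blood and non-lymphoid tissue against uninduced and Cre-negative controls, and size the colitis cohort once the line passes.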